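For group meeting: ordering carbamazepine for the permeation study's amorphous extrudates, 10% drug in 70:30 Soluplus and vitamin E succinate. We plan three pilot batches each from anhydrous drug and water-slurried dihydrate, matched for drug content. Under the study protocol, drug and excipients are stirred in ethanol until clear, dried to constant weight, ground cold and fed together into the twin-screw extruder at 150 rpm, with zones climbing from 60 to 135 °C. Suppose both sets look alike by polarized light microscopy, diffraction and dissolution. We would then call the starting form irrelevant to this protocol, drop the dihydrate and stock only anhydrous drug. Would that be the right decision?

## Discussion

The usual worry with carbamazepine is that starting form matters in extrusion. The dihydrate releases water on heating, which can plasticize the polymer, and dehydration can leave fine, porous crystals that dissolve into the melt differently. With your barrel topping out at 135 °C, well below the drug's melting point of roughly 190 °C, that would deserve attention if you were feeding crystalline drug directly.

But you first stir everything in ethanol until clear. That destroys both lattices, so each route gives the same dissolved molecule, and I would expect matching extrudates. For them to differ, something has to survive that step.

Water is the best candidate. The dihydrate is about 13% water, so at 10% loading it adds around 1.5 g per 100 g of solids. Could that encourage hydrate crystallization as the ethanol evaporates? It is diluted in a much larger amount of solvent, and you then dry to constant weight and extrude above the temperature at which the dihydrate loses its water. Any remaining moisture should depend more on ethanol grade, drying and condensation during cold grinding, which both sets share.

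Surviving seeds are the other possibility, since a clear solution can hide tiny particles. They are unlikely to persist in stirred, undersaturated ethanol, though, and the modest loading in a Soluplus-rich matrix works against regrowth. If some drug did crystallize during drying, its form should reflect the solvent and drying conditions. Microscopy and diffraction would also probably reveal any meaningful difference in crystallinity. Three batches each cannot prove exact equivalence, but here agreement would confirm what the chemistry already predicts.

So yes, if the sets look alike, I am confident that dropping the dihydrate and stocking only anhydrous drug is the right decision. Your conclusion is properly limited to this protocol, where the ethanol step erases the starting form.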